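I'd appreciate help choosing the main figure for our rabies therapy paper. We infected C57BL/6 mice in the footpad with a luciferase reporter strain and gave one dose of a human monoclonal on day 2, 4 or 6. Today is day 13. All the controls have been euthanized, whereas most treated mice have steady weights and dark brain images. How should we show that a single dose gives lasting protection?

Most people would pool the treated mice and plot survival today, but that could count delayed deaths as cures. Despite dark images and normal immunity, rabies can flare two to three weeks after treatment and kill five to ten weeks after infection.

Instead, follow every mouse for several months, imaging footpad, spine and brain throughout. Then draw separate curves for days 2, 4 and 6. Anticipate better protection from earlier doses, though weak evidence allows the opposite. Outcomes vary by laboratory, so use your completed curves to test both timing and permanence.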